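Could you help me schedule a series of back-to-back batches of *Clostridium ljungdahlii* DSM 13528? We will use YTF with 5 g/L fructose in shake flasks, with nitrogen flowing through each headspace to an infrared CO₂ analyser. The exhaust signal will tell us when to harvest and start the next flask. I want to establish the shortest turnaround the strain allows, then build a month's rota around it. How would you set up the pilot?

Timing the pilot in unmodified YTF would commit you to batches roughly twice as long as necessary. The strain runs short of available iron in that medium, and its metabolic rate stops climbing well before the fructose is gone. Repeating the run won't expose this, because the slow pattern is reproducible and all the sugar is eventually used.

1. Prepare one lot of medium and divide it among four flasks. Add 20 µM iron(II), as 8 mg/L ammonium iron(II) sulfate hexahydrate, to two of them. This is the change that matters most. Don't economise with 5 or 10 µM, which leaves a shorter plateau.

2. Inoculate all four equally from one actively growing preculture. Plain YTF is fine for raising that inoculum to about OD 1.

3. Run them at 37°C under nitrogen ventilation without pH control, where this dose is known to work. The plain pair lets you check the benefit with your own ingredient lots.

4. Keep gas flow and liquid volume matched, and convert each exhaust reading to a rate. With CO₂-free inlet gas, CO₂ transfer rate equals outlet molar gas flow multiplied by CO₂ mole fraction, divided by liquid volume.

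5. Sample OD, pH and fructose regularly until every flask finishes. Expect the plain pair to level off with sugar remaining, while the supplemented pair keeps climbing and then drops sharply at exhaustion. A brief early dip occurs even with enough iron, so don't let it trigger a harvest.

6. If the supplemented pair finishes earlier or reaches a higher OD, confirm the response with iron(II) chloride. Should nothing change and the plateau persist, investigate buffering, product inhibition and other nutrients.

7. Once the plateau is gone, use the final sharp drop, checked against fructose, as your harvest signal. Build the rota on that supplemented batch time plus handling time, and include the iron in every batch.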